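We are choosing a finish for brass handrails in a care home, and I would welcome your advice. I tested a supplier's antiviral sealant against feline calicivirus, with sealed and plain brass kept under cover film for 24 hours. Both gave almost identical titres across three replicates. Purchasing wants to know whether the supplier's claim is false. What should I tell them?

Tell them it is unresolved. Brass can inactivate virus itself, so a tie could mean that both surfaces work.

Rerun with three identically handled sterile plastic dishes and an immediate recovery from plain brass. The log drop from that baseline to plastic is natural decay. Any further drop on plain brass belongs to the metal. If it is large, try drying 75 µL for about three hours in a safety cabinet. Attribute plain minus sealed to the sealant only if plain brass then tracks plastic. Brass may stay active, in which case report both surfaces against plastic, labelled as nonstandard.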